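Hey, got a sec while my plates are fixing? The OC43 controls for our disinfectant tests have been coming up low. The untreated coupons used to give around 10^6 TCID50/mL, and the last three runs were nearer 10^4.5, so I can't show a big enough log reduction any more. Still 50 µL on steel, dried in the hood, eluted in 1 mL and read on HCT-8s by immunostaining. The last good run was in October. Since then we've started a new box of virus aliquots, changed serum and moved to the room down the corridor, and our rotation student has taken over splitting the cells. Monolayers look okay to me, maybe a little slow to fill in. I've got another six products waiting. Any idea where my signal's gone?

My best bet is the new box of aliquots, either a weaker batch or one that suffered in storage. Next come the HCT-8s, since slow growth after a change of serum and handler could mean they're reporting less virus. Third is drying, because a different hood and room humidity can change survival on steel.

You can separate these in one run. Titrate a new aliquot and an October one, if any survive, straight from the tube. Also put 50 µL of the new virus directly into 1 mL of eluent, alongside your usual dried coupons. That wet control should sit about 1.3 logs below the stock, so you need at least 2 × 10^7 TCID50/mL in the tube to recover 10^6, even with no drying loss.

If only the new aliquot is low, grow a fresh stock from early seed and titre it before committing to a box. If both are low, suspect the cells or serum. Thaw an early vial today so it's ready, and compare old and new serum if you can. Test for mycoplasma, and go through a split with your student, looking for overgrowth or long trypsinisation. Keep serum at 2% or less during infection, as bovine serum can inhibit OC43 and lots vary. Check the incubator too, in case the move took your infections from 33°C to 37°C.

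If the wet control is fine and only the coupons are low, it's drying or recovery. Dry a set in each room, note the humidity and time to dryness, then standardise on the conditions that work and elute promptly.

I'd hold the six products until the controls sit far enough above your detection limit, allowing for product cytotoxicity, to show the required reduction with half a log spare. If you're still short, concentrate the stock or plate a larger volume of neutralised eluate to lower that limit. Any complete kills from the three low runs still stand as "at least" reductions.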